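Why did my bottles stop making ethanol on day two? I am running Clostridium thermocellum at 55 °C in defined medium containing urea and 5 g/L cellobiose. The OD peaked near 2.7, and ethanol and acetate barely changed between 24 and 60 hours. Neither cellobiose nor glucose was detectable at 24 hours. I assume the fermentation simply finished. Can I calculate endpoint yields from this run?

You can, because your cells ran out of sugar.

There is a different kind of halt with similar timing. When this bacterium is deprived of nitrogen to prevent growth, fermentation winds down after a day or so while around half the cellobiose is still available. The remedy there is to restore urea and stop growth with low sulfur. Your medium had urea, your culture reached a normal density, and both sugars were gone, so nothing needs fixing.

For each product, subtract its starting molar concentration from its 24-hour value and divide by the molar concentration of cellobiose consumed. You would normally reduce that denominator by half the glucose released, but with no glucose remaining, the correction is zero. Use the measured starting cellobiose if you have it. Otherwise, 5 g/L is about 14.6 mM. Include lactate if your chromatograms show any.

Call the results overall batch yields. The flat stretch afterward can't tell you how fast non-growing cells ferment, since they had no sugar left in the medium.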